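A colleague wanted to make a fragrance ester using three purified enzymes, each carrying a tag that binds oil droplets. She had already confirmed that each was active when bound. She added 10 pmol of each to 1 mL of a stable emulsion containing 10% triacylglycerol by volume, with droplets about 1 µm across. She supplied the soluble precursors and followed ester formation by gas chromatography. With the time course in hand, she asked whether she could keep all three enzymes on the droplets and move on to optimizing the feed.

She can. Loading several enzymes onto droplets becomes a concern when surface is scarce. In yeast, anchored proteins appear to compete for space, and a fully anchored pathway can make much less than one with only its best enzyme anchored. That is the reason to screen single anchors first in cells. Her recipe, however, puts very little protein on a great deal of oil, as a short calculation shows.

First, find the available area. For spheres, area = 6 × oil volume ÷ diameter. Her 0.1 mL of oil in 1 µm droplets provides about 0.6 square meters.

Second, estimate the area needed. Her 30 pmol of enzyme is about 1.8 × 10¹³ molecules. Allowing 50 square nanometers for each gives roughly 0.0009 square meters.

Third, divide the area needed by the area available. The enzymes would cover about 0.15% of the surface. Even with footprints ten times larger, they would have no need to displace one another. She also knows that each works when bound, so there is no reason to dismantle the system.

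She should proceed with an ordinary feed optimization:

1. Keep the emulsion and enzyme amounts fixed, so that differences reflect the feed.
2. Choose a sampling time within the linear part of the existing time course.
3. Vary the precursor concentrations in replicate reactions, including a blank without enzyme.
4. Extract each whole reaction with an internal standard, because ester will collect in the oil.
5. Quantify against a calibration curve, and confirm the best feed with a fresh emulsion.

If she later moves the pathway into cells, she should revisit the question. Labs disagree about whether co-anchoring costs yield there, so she would need to compare the combination with her best single fusion. For this emulsion, her plan is sound.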